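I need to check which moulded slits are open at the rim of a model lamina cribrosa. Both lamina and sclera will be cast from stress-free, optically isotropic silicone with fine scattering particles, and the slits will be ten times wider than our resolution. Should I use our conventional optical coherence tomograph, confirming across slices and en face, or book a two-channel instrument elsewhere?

Resolution would be most people's doubt, but these slits are comfortably wide.

What gives me pause is confirming a signal with more of itself, which preserves any systematic error. In an eye, scleral collagen changes the light's polarization, and a conventional scanner can show a false marginal gap in every view.

That takes birefringent material, however, and unstressed isotropic silicone has none. My imitation sclera cannot create such a band, so a second channel would have no birefringence artifact to remove.

I'll use our own scanner. I'll take a dense, averaged volume, follow each slit through adjacent B-scans, check its outline en face, and record it as open where the views agree.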